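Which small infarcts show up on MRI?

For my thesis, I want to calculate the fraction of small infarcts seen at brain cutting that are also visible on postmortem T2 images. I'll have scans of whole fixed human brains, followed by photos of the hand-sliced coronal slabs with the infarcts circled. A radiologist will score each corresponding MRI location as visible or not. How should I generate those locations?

Map the circles onto a curved surface through the scan, since hand-sliced faces generally match one. If you use the nearest plane, even with 2D warping, your radiologist may be looking at the wrong depth and score a visible infarct as missed.

Mask each photo's background and damaged parts, and make it grayscale at scan resolution. Match on modality independent neighborhood descriptors, progressing from a manually started rigid search to a 3D affine fit and an in-plane warp with roughly 32 control points. Crucially, finish by fitting movement within the plane and out of it at the same time. Depth corrections sometimes hit 6.5 mm, enough to skip a small infarct entirely, and your bounds should permit more.

Judge each stage by gray-white contours in both hemispheres and along the midline. One fit typically handles the whole slab. For leftover local errors, try one fit per hemisphere, blend them and check again, as evidence for that fix is limited. When the contours line up, send the mapped locations for scoring.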